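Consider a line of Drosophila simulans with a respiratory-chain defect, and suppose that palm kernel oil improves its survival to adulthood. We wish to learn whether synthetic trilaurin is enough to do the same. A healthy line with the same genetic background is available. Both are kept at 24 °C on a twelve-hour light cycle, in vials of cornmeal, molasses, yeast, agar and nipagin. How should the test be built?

Differences in ancestry often confound work on fly lines, but the shared background removes that objection here.

Begin instead by reading the recipe against the defect. One routine ingredient is capable of harming the machinery that the supplement is meant to support. Wherever this is so, the ingredient may do more than lower every group's baseline. It may combine with the side effects of a particular treatment and cancel that treatment's benefit alone.

In these vials the ingredient is nipagin, the vulnerable machinery is mitochondrial, and the treatment at risk is trilaurin. We could wrongly decide that the oil's activity lies elsewhere. In a peroxisome-deficient fly mutant, nipagin can mask rescue by synthetic fats while natural oil remains effective, probably through combined mitochondrial stress. For another species and another defect, this is only a suspicion.

To settle it, cook one batch of food, divide it, and add nipagin to only half. From each half prepare unsupplemented, trilaurin and oil diets, holding doses and mixing constant. Give all six foods to both lines, starting with five fresh vials of 25 first instars per condition, and record microbial growth. Reduced survival in the healthy line would point to a harmful preparation. In the mutant, calculate trilaurin's gain over the corresponding unsupplemented food. If the preservative is concealing a benefit, that gain should be larger in its absence. Make this comparison before rejecting or reformulating the fat.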